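A marker is known to be specific only among the things it was tested against. Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts. In surgically injured zebrafish hearts, however, fibroblasts activate without detectably inducing it, and the extra stained cells that appear when a drug blocks regeneration lack a fibroblast label.

Likewise, the dye QUMA-1 picks out four-stranded RNA in human cells, whereas in fixed malaria parasites much of its fluorescence comes from DNA. Both stains still look convincing in the new species, although their meaning has changed.

**Worked case**

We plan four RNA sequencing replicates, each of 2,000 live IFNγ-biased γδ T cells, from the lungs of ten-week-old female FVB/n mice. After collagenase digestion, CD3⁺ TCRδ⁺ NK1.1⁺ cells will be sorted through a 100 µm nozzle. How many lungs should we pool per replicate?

The arithmetic depends on one borrowed marker, which may select something else in unfamiliar animals. Here the move is between strains. NK1.1 favours CD27⁺, IFNγ-biased cells in C57BL/6J, but for unknown reasons favours CD27⁻, IL-17-biased cells in FVB/n, especially lung Vγ6⁺ cells. Every replicate would probably profile mostly the wrong subset.

Budget instead for collecting CD27⁺ cells regardless of NK1.1, with the boundary set by a fluorescence-minus-one control. One lung yields roughly 5,000 sorted γδ cells, of which a minority are CD27⁺. Measure that share in a pilot. If it were 20%, each replicate would need at least two lungs, and three would leave a margin.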